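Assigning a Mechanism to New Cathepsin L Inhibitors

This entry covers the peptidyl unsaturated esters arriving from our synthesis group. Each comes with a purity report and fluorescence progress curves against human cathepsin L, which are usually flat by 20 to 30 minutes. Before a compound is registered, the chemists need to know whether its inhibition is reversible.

1. Incubate 100 nM enzyme with 500 nM ester for 1 hour and, separately, 12 hours. Never shorten this to match the progress curves, because activity can vanish hours before inhibition becomes permanent. Even close analogues can differ.
2. Age vehicle, reversible and irreversible controls for each duration. Untreated enzyme may lose a third to a half of its activity overnight, so fresh controls overstate inactivation.
3. Dilute 100-fold into substrate at about five times Km to discourage rebinding.
4. Divide the final steady rate by the matching vehicle rate. Early rates miss slow recovery.
5. Compare both recoveries, because the short incubation alone cannot establish reversibility. Register substantial, stable recovery as reversible, and consistently negligible recovery as irreversible, stating the times tested. Register a fall towards zero as provisional slow inactivation.
6. Add later samples if recovery is still dropping, since 12 hours is not a validated cutoff.
7. Check low recoveries for upward curvature, then remove free inhibitor and run native mass spectrometry. Tight reversible inhibitors can also recover poorly, whereas an adduct that survives high collision energy supports permanent attachment.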